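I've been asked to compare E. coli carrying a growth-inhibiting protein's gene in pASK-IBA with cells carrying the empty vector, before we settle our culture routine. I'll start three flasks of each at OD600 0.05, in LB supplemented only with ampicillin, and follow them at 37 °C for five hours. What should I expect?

Unequal inocula would be the usual worry, but all the flasks start at one density.

I am leaning on a single supposedly neutral reference, and if something held it back, a real defect would look smaller. Empty tet-inducible vectors can do this when anhydrotetracycline is added at inoculation, even though plasmid-free cells are unharmed, hence the advice to induce at OD600 0.5. But that effect needs vector and inducer together, and these flasks never receive inducer. The empty vector is a fair baseline.

Since this promoter is tightly repressed, I expect nearly identical curves. A reproducible lag would point to a cost of the insert, perhaps from leaky expression. I'll run the six flasks as planned, read them every half hour, and compare exponential growth rates directly.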